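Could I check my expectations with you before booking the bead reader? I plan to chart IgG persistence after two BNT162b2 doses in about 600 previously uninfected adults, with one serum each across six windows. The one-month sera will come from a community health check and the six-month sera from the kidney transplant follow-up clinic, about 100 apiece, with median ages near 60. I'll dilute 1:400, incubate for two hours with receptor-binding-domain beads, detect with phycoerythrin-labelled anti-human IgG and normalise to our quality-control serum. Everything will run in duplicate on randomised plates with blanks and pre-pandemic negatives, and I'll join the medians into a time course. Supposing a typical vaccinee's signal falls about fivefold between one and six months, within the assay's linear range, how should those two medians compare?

I'll follow a B cell in each donor, since the antibody's history starts long before the beads. In a community participant, it meets spike in a lymph node, receives T-cell help over the following hours and days, divides and yields plasma cells. Their IgG is near its peak at one month and then declines as the short-lived cells die.

In a kidney transplant recipient, the same cell is typically bathed in tacrolimus and mycophenolate, often with prednisolone. Tacrolimus suppresses the helper signals it is waiting for, and mycophenolate starves it of the guanine nucleotides it needs to divide. Often it never produces plasma cells, so there is little antibody to wane. Roughly half or more of such patients have no detectable response after two doses, and responders tend to have low levels.

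Could that be small beside a fivefold decline? I don't think so, because the deficit is commonly tenfold or much more and affects most of the group supplying the median. Similar ages don't remove it. On the beads, whatever IgG exists will bind normally, so the duplicates and controls will all look fine.

I therefore expect the six-month median to be far below one fifth of the one-month median, roughly tens to hundreds of times lower and possibly indistinguishable from the pre-pandemic negatives at 1:400. Joining them would mistake a poor initial response for rapid waning. Before booking, I would obtain six-month sera from the community population, ideally the same people, check the sources of the other four windows, and chart transplant recipients separately.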